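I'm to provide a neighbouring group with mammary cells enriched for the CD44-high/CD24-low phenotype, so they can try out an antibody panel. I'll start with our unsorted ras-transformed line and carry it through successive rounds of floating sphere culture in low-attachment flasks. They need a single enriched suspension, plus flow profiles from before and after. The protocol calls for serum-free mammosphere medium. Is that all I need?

I remember that this medium can spoil a comparison of sorted HMLER fractions grown attached. There, the stem-like culture picks up epithelial cells within a couple of weeks, and the non-stem culture dies. For that kind of job I'd begin with complete medium containing 10% serum. Since labs disagree on the outcome, I'd also compare survival, markers and morphology in each medium with our own cells.

But my cells will be growing as spheres from an unsorted population, and nobody needs a living non-stem fraction at the end. In suspension, mammosphere medium raises the stem-like share because those are the only cells that divide, and the others survive badly. Losing the non-stem cells is exactly what I'm after, so I have no reason to change the protocol.

I'll make up the usual MEBM with B27, EGF, insulin, hydrocortisone and β-mercaptoethanol. The requested flow profiles will show how much enrichment I get, and I'll put the measured share on the tube. I'm going ahead with spheres in mammosphere medium.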